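The joint activity of grid cells, neurons that track position, traces a doughnut shape. Keep only the busiest moments, and recordings show it better than simple simulations do. Sample randomly, and the simulations win. Busy moments probably mark reliable rhythms in recordings but noise in simulations. One rule, applied evenly to unlike things, can choose the winner.

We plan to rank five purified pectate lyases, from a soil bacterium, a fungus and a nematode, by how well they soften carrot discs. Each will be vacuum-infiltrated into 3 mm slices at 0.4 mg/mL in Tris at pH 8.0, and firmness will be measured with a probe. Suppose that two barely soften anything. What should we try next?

Here too, candidates of different origin meet a single setting, which will handicap those that work best far from it. The enzymes correspond to the datasets, and the buffer to the sampling rule. An acid-preferring lyase could be discarded as feeble.

In leaves, infiltration pH can decide whether a lyase macerates at all, so a common buffer partly ranks suitability to that buffer. In carrot this is a suspicion, to be tested as follows.

1. Profile all five from pH 3.8 to 10 in overlapping 50 mM buffers, with 0.2% polygalacturonate and 0.1 mM calcium chloride, following absorbance at 235 nm.
2. Dialyze each into buffer at its optimum, avoiding phosphate, which precipitates calcium. Recheck activity and concentration.
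3. Infiltrate at 0.4 mg/mL with equal calcium, both in that buffer and in the original Tris. An enzyme that Tris held back should now soften more.
4. Judge each treatment against discs given only its matching dialysis buffer.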